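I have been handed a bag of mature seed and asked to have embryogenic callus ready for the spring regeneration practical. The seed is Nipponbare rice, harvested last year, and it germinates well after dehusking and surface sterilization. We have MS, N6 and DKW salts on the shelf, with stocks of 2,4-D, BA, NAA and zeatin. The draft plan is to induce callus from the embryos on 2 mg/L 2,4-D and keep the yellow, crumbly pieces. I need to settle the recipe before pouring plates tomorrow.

Is there any reason to distrust that plan? There would be with mature Catalpa bungei embryos, where 2,4-D with little cytokinin tends to give brown callus that dies on subculture. For those I would start on MS with 1.5 mg/L BA and 0.2 mg/L NAA, keep the green, compact tissue, and expect embryogenic growth only after a passage on DKW and a return to MS salts.

But my seed is rice. The scutellum of a mature Nipponbare embryo readily makes embryogenic callus on 2,4-D, and a difficulty in an unrelated tree gives me no reason to change that. The draft stands.

I will pour N6 with 2 mg/L 2,4-D, 3% sucrose and our usual proline and casein hydrolysate, at pH 5.8. The sterilized seeds will go into darkness at 28°C. After three to four weeks, I will move pale yellow, nodular pieces to fresh medium, leaving behind anything watery or brown. A few will go onto regeneration medium early, so that I know the batch works before the students arrive.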